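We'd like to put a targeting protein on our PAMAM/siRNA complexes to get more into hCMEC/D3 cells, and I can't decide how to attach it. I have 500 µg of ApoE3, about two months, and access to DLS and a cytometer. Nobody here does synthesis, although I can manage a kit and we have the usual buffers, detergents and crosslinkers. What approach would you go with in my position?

I'd simply adsorb ApoE3 onto preformed complexes. It needs no chemistry, uses little protein and leaves the receptor-binding lysines intact. The gain may be small, since ApoE tends to bind better to more hydrophobic polymers.

- Form complexes at around N/P 10 in 10 to 20 mM HEPES, pH 7.4, for 20 minutes.
- Add 0, 0.5, 1, 2 or 4 µg ApoE per µg siRNA for 30 to 60 minutes. Skip detergent, including the polysorbate 80 precoat used on solid nanoparticles. It can abolish PEI polyplex uptake despite normal DLS readings, and PAMAM may behave similarly.
- Keep ratios that stay below about 200 nm, including in medium, and confirm siRNA retention on a gel.
- Measure uptake at 50 nM labelled siRNA after two to four hours, with a heparin wash before flow.

Compare with uncoated and albumin-coated complexes, and block with RAP, an LDL receptor family antagonist. Coating can lower total uptake by masking charge, so blockable uptake is your evidence of targeting. Confirm knockdown too.

If there's little benefit or it disappears in serum, switch by week four to a kit-based thiol/maleimide linkage through a PEG spacer, modifying ApoE lightly. Biotin/streptavidin is handier for comparing several ligands, but can aggregate. I'd avoid EDC or glutaraldehyde, which crosslink indiscriminately.

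Aliquot the ApoE into low-binding tubes and reserve half for that fallback.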